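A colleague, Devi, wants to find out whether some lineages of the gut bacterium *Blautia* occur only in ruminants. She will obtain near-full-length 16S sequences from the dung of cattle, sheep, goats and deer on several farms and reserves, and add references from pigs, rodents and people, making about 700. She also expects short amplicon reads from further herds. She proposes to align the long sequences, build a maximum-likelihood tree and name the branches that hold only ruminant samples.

Most people would start as Devi does, with one bootstrapped tree. But that cannot show which branches depend on the inference method. In the marine genus *Endozoicomonas*, likelihood, parsimony and Bayesian trees of hundreds of 16S sequences disagree pairwise on about two-thirds of their splits, for unknown reasons, while several host-specific clades survive all three. Whether *Blautia* behaves similarly is open, so she should make the comparison herself.

1. She should check whether *Blautia* genomes carry divergent 16S copies, as *Endozoicomonas* can. If so, she can try using diagnostic differences between copies from one genome to classify her sequences and the references.

2. She should keep the dominant type and count what each host loses. Mixed types could cluster by copy, but filtering is a precaution without demonstrated benefit, and it does not replace the later steps.

3. She should realign, retaining the nonruminant references. A minimum reference length of 1,400 bases and MAFFT Q-INS-i are workable, with outgroups chosen from relatives of *Blautia*.

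4. She should infer likelihood, parsimony and Bayesian trees from that same alignment. GTR with gamma rates will do for likelihood, with 1,000 bootstraps for both likelihood and parsimony. The Bayesian runs need a convergence check.

5. She should calculate each pair's relative Robinson-Foulds distance, the fraction of splits not shared, which shows how large the problem is in her genus. She should then build a strict consensus, keeping only clades found in every tree. This is the most important change to her plan.

6. She should assign the short reads last, after removing other copy types, with a naive Bayesian classifier at 80% confidence. Unassigned reads may be other lineages or just uninformative.

I would approve the plan with this reporting rule: a clade is ruminant-specific if it survives the consensus and comes only from ruminants of several species and sites. A clade that fails to survive is unresolved.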